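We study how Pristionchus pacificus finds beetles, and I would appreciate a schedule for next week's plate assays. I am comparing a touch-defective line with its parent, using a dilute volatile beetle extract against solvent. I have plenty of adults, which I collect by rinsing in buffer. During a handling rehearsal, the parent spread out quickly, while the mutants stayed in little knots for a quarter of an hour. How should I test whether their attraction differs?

Ordinarily you would present the extract at plating, but your mutants would miss the freshest gradient, even if you discounted those remaining at the start. Hold both lines on untreated assay plates for 15 minutes, extending this for both if knots remain. Next, spot extract and solvent, and add azide 5 minutes later. After a shared interval longer than 2 hours, calculate (extract − solvent) / (extract + solvent) from worms paralyzed at the spots. These timings are borrowed from C. elegans mec-4, so check in a pilot whether Pristionchus needs longer to arrive.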